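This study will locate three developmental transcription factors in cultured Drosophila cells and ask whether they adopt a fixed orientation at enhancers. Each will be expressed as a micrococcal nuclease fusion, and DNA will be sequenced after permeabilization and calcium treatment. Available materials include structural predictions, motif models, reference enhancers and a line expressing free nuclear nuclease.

Primary analyses will use fusions with approximately 33 linker residues, including 3×FLAG, because shortening can eliminate cleavage without guaranteeing better resolution. This default has limited, yeast-only support, so we will verify cutting at reference enhancers and evaluate shorter linkers only in parallel.

Directionality will be sought by tagging the terminus predicted to lie closest to DNA. Symmetric profiles will count as unresolved and prompt opposite-end tagging.

Samples digested for about 30 seconds will define sites and, at strand-aligned motifs (p < 0.001), orientation. Late, poor-motif peaks will remain provisional until independently validated.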